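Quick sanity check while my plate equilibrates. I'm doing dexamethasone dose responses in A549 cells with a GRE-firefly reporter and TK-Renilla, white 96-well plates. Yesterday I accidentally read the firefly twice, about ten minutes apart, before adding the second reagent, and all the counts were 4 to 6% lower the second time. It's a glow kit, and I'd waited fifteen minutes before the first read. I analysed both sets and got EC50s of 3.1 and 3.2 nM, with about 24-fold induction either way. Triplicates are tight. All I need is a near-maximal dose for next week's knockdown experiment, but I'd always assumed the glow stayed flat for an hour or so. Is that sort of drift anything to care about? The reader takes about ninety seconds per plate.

No, that drift is nothing to worry about. Glow signals decay slowly, and losing 4 to 6% in ten minutes corresponds to a half-life of roughly two to three hours, which is ordinary for this kind of kit. Over a ninety-second read, that is less than 1% between the first and last wells. Your two analyses agree because a proportional loss across the plate cancels out of both fold induction and EC50.

For next week, I'd use 100 nM dexamethasone. That is about thirty times your EC50 and should give around 97% of the maximum with a standard slope. Keep the same fifteen-minute wait, and if you run several plates, stagger the reagent additions so that each is read at the same age.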